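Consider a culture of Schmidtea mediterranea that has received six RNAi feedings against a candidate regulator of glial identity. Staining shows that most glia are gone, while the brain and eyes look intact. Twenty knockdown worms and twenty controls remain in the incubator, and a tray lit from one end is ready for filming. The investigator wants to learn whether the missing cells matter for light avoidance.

Measure phototaxis before and after sustained overstimulation, because rested worms can perform almost normally without glia. Film a five-minute baseline, shake both groups at 50 to 100 rpm under direct light for 20 minutes, and immediately film again. Do not assume that a brief vibration will substitute. Controls should tolerate the challenge, whereas depleted worms may reach darkness late or never. Scoring darker positions higher, subtract the controls' change from the knockdowns' change. A negative value indicates a deficit exposed by stimulation. Evidence is limited, so pilot the settings on spare controls.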